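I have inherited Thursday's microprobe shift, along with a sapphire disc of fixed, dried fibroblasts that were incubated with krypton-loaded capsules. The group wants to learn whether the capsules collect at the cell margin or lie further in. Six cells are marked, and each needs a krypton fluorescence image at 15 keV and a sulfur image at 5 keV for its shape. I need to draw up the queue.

I will queue all six krypton images ahead of any 5 keV exposure. Sulfur comes at the end, with just enough dwell to show an edge. Getting the shapes first is tempting, but that scan can shrink even a fixed, dried fibroblast. Capsules at the margin would be pulled inward and look internal against the old outline. A substrate marker could not rescue this, because it stays put while the cell deforms. Reports of the effect are mixed, so I will measure each cell in photographs taken before and after.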